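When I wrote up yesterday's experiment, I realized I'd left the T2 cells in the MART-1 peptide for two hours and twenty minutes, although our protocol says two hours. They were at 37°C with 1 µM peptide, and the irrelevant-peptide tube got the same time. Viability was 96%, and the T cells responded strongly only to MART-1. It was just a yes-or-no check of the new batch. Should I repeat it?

No, there's no need to repeat it. Two hours is a convenient loading time, and T2 cells are routinely pulsed for anywhere from one to several hours, so an extra twenty minutes at 1 µM won't change a yes-or-no result. The cells were healthy, the irrelevant-peptide control had the same incubation, and the response was strong and specific to MART-1.

Record the actual time of two hours and twenty minutes, mark the batch as passed, and go ahead and use it.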